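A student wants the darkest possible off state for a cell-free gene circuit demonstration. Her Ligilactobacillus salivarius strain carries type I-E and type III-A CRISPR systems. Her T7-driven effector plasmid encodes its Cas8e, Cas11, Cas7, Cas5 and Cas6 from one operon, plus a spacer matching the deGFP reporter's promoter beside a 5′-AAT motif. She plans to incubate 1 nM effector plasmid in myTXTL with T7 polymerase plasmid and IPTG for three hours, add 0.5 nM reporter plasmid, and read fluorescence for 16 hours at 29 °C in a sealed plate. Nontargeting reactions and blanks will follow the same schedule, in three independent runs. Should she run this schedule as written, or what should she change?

Her targeting and nontargeting reactions share the same extract, polymerase, five Cas proteins and three-hour wait. Both spend resources on Cascade before the reporter arrives, so expression burden should not masquerade as repression. The wait may dim the on state, but three hours is normally well within the productive life of myTXTL, and the blanks will show how much range remains.

For a dark off state, the order of events matters more. Because deGFP is stable, anything made before Cascade occupies the promoter stays visible for the rest of the run. Adding everything together would let the reporter escape while the complex assembled. Her head start addresses that leak, and T7 expression from 1 nM plasmid should supply ample complex for 0.5 nM target. The absence of Cas3 is no obstacle, since binding at the promoter can itself block transcription.

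A fault shared by both reactions would be Cascade that never assembles, which the nontargeting control could not diagnose. With two CRISPR systems in the strain, a type III Cas6 might fail to process type I repeats. However, her Cas6 comes in one operon with the type I-E subunits, and nothing described suggests a mismatch. The type III effector is absent from the reaction, so its RNA cleavage cannot contribute. The AAT motif is also a plausible PAM for a type I-E system, giving no reason to move the target.

Over the long read, sealing limits evaporation, and 29 °C suits deGFP production. Plasmid DNA is not being replicated and Cascade is not diluted by growth, so repression established early should persist.

She should run the schedule as written. I am fairly confident that it will give a strongly repressed off state, although how close it comes to the blank depends on this particular Cascade and spacer.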